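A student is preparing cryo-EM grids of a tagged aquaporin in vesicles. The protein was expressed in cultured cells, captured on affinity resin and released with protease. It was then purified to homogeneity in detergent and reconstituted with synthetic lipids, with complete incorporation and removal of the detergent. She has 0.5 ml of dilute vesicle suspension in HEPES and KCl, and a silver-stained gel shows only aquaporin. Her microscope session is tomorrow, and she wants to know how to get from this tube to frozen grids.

Most people would concentrate the suspension and freeze it directly, and for this sample that is the right choice.

Direct freezing can disappoint when vesicles are made by breaking up cells and are purified by affinity alone. Even after thorough washing, such an eluate probably carries cellular proteins, protease and small fragments that raise the image background. A centrifugal filter retains whatever exceeds its cutoff, so those preparations should be passed over a size-exclusion column and the void peak frozen.

These vesicles, however, were assembled from homogeneous protein and synthetic lipid. Cellular material and protease were removed before the membranes formed, and neither free protein nor detergent remains. A column would dilute the sample and cost material with nothing obvious to remove. The student should proceed as usual.

1. Spin the suspension at 10,000g for 2 minutes at 4 °C to remove large aggregates, and keep the supernatant.
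2. Reduce it to about 30 µl in a 0.5 ml centrifugal filter with a 100 kDa cutoff. Hold it on ice and use it promptly.
3. Glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, including some with an ultrathin continuous carbon layer.
4. Set the plunger chamber to 4 °C and 100% humidity, apply 2.5 µl, and wait 5 seconds.
5. Blot for between 2 and 5 seconds, varying the time across grids, and plunge into liquid ethane.
6. Screen for intact, evenly spread vesicles with distinct bilayers, and collect data from the best grid.

These settings are starting values. If the first images look faint, she should examine ice thickness and adjust the blot. If the holes hold few vesicles, she should try the continuous carbon or a higher concentration.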